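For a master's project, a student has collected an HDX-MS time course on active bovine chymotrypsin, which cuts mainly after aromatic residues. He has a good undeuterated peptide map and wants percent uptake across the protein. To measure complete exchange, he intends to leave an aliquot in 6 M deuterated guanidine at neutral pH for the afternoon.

Question 1. What could spoil this control?

Chymotrypsin may digest itself before unfolding is complete, removing peptides with aromatic residues and preventing their back-exchange correction.

Question 2. What should he prepare instead?

He should saturate one aliquot with active-site inhibitor, confirm inhibition and then denature it. A parallel uninhibited aliquot can supply the catalytic peptide, which covalent inhibitors may mask.

Question 3. How will he know whether it mattered?

Evidence is limited to another protease, so he must compare both controls with his map. Target-containing peptides lost only without inhibitor indicate self-cleavage.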